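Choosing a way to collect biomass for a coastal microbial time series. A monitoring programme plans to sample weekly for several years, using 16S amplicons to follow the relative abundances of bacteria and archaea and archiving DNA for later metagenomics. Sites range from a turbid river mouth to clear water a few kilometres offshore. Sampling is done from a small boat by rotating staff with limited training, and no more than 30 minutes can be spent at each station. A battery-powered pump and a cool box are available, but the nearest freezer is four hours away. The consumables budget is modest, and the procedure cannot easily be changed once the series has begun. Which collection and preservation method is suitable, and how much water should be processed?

Use enclosed 0.22 µm PES cartridges, such as Sterivex, and add preservative on the boat. They need little handling, which suits rotating staff, and usually yield enough DNA for both amplicons and metagenomes.

Aim for 1 litre, stopping after 15 minutes or when flow slows to a drip, and record the volume by collecting the outflow. The river mouth may give only 200 to 500 mL, which is normally ample. Skip prefiltration, because it removes particle-attached cells unevenly along a turbidity gradient.

Flush the tubing with site water, filter at about 100 mL per minute, and expel the remaining water with an air-filled syringe. Add about 2 mL of DNA/RNA Shield from a preloaded syringe, cap both ends and keep on ice. Freeze on return, ideally at −80 °C. Extract the preservative along with the filter, since it will contain DNA.

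Homemade sucrose, Tris and EDTA buffer is a cheaper choice if icing is reliable. Flat 47 mm PES membranes in preloaded holders cost less still, but require more handling and cleaning.

Before fixing the protocol, trial it through to extraction at the muddiest and clearest sites, increasing to 2 litres if offshore yields are low. Roughly a tenth of coastal cells pass these filters, somewhat underrepresenting small groups such as SAR11. That is acceptable for monitoring, but keep the same membrane throughout, and during the trial collect some outflow on a 0.1 µm filter to see what is missed. Include a monthly field blank, and run a second cartridge in parallel for the archive when affordable.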